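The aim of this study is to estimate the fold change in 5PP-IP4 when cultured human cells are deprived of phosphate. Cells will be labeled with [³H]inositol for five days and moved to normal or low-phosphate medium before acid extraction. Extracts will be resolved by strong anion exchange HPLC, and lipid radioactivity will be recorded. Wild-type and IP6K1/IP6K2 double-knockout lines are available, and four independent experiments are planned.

The primary outcome will be the IP6K-dependent signal at the 5PP-IP4 position. This can make up most of the peak in untreated cells, but an unidentified species appears to co-elute. A steady background of that kind would pull a raw fold change toward one.

1. Both genotypes will be labeled in parallel and tested in both media. The knockout will qualify as a blank only if IP6K3, IP7 and IP8 are undetectable. A residual peak at the 5PP-IP4 position will not disqualify it.
2. Standards and closely spaced fractions will define separate windows for 5PP-IP4 and the preceding I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak. The latter increases after IP6K deletion, so merging them would cause oversubtraction.
3. Peak counts will be divided by lipid counts.
4. Within each experiment, fold change will equal (wild type − knockout) in low phosphate divided by (wild type − knockout) in normal medium.

Subtraction assumes equal background in both genotypes and will understate 5PP-IP4 if deletion raises it. Because the expected pattern rests on one cell line and one separation method, we will report our own knockout-to-wild-type ratios.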